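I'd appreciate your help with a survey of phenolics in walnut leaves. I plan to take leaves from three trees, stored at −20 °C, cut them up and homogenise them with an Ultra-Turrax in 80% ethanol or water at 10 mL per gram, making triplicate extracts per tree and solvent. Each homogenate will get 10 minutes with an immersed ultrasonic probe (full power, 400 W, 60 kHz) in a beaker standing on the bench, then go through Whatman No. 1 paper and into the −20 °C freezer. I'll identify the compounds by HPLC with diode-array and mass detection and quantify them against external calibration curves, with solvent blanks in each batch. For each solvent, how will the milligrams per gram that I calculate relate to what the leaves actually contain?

The main difficulty is heat. Ten minutes at 400 W is nominally 240 kJ, and roughly 35 kJ takes 100 mL of water from room temperature to boiling. Even if only a fraction reaches the liquid, an uncooled extract that size will get very hot, and 80% ethanol may boil. Labile phenolics will oxidise or hydrolyse, juglone will be lost, and evaporation will concentrate what survives.

In water, polyphenol oxidase and glycosidases from the thawed leaves also act until heat stops them, and less polar phenolics dissolve poorly. External standards and blanks correct none of this, and triplicates can agree while sharing the bias. Pulse the probe with the sample on ice, monitor its temperature, make extracts up to a known volume, and check spike recovery and re-extraction.

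As planned, neither solvent will reliably give leaf content. Water will generally read well below it. Ethanol should come closer, but labile compounds will read low, while breakdown products can read high, as can stable compounds if you assume the starting volume.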